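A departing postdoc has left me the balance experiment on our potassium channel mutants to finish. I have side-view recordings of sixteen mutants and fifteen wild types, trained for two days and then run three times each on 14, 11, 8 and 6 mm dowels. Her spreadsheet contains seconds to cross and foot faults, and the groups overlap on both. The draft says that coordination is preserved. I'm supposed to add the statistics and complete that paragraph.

Nothing in this spreadsheet tells me whether the mice actually walked. A mutant pulling itself along on its stomach might keep pace with a wild type, and wrapping its legs around the dowel could conceivably spare it foot faults. I can't sign off on "preserved" yet.

I'll have the recordings coded and sort every attempt. Stepping on top with the stomach raised counts as walking, dragging or clasping counts as crawling, and falling, jumping or needing rescue counts as failing. Each animal gets a score of walks over total attempts, with failures left in.

Next I'll count the animals that walked at least two of three runs and apply Fisher's exact test per dowel at 0.0125. I need every size, as the gap could lie just in the middle or just at 6 mm. Seconds and faults get tabulated by style, since discarding crawls could remove the worst-affected mice.

Crawlers are not reliably fast, and reports from other labs are mixed, so I'll compare our crawl and walk times within each dowel. If mutants crawl more, I'll check weight and wire hanging, then seek confirmation in ladder stepping patterns.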